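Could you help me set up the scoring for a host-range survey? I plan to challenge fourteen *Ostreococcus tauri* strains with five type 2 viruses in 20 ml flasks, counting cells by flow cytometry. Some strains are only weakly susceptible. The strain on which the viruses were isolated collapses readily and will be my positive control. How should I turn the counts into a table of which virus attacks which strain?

The usual approach is to call a pair negative if its counts keep pace with uninfected controls, but weakly susceptible strains of this alga can show no lysis in liquid and still be cleared in soft agarose. Liquid screening can miss up to about half of their plate positives. The cause is unknown, and precise counting still tells you only what happened in the flask. Your positive control can pass both tests and hide the gap.

Run triplicate flasks at 10^6 cells and 10^7 virus particles per ml, and read the whole 15-day curve for slow lysis or regrowth. With the same starters, lysates, light and temperature, embed each strain in medium containing 0.15% agarose. Spot 3 µl of lysate in duplicate and score clearing at 7 days.

Repeat disagreements in both formats with tenfold dilutions and a virus-free filtrate control. Discrete plaques indicate propagation, while clearing only in concentrated spots leaves infection unconfirmed.

Since host range is your main result, test all seventy pairs both ways and publish two tables, each with its dose.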